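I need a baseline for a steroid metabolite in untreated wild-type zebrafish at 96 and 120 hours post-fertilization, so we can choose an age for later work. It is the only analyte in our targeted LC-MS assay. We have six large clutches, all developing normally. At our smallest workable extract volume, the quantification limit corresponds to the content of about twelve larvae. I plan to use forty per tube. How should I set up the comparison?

Go ahead with forty per tube. Pooling is a poor trade when one larva already gives adequate coverage and mixing would hide different phenotypes, as can happen in untargeted profiling on a sensitive Q-TOF. Your quantification limit settles the matter. One larva would supply about a twelfth of what you need, whereas forty put you roughly threefold above the limit. A pool also estimates the average you are after.

1. Rear the clutches separately at the same density, temperature and light cycle.
2. Collect forty randomly chosen larvae from each clutch at each age. Use the same time of day and quick, consistent handling, because steroid levels can respond to both daily rhythms and stress.
3. Record the count, remove the medium and snap-freeze each tube.
4. Add internal standard, preferably isotope-labeled, and follow your established extraction with the same final volume throughout.
5. Run the samples in random order alongside blanks, calibrators and repeated quality control aliquots.
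6. Confirm that each result lies within the calibrated range. Divide the amount in each tube by its number of larvae.
7. Subtract the 96-hour value from the 120-hour value within each clutch, and report the mean difference with its confidence interval. Your sample size is six pairs, however many animals went into them.

Before the main collection, spike a spare forty-larva sample and compare it with an unspiked one to check recovery and ion suppression. Laboratories have mixed experience of how much extra tissue improves detection, so confirm your margin at both ages.

Choose an age that suits your biological question and stays comfortably above the limit in every clutch. Describe the baseline as a mean per larva, since the spread among tubes will not show how much individuals vary.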